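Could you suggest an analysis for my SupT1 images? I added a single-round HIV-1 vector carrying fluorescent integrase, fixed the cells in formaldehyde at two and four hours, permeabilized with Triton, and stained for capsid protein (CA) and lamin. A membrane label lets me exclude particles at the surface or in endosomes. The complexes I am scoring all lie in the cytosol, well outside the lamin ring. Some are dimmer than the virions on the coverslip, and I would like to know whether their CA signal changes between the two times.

These images arise when antibodies bind whatever CA they can reach on each integrase-marked particle, so brightness reflects both amount and access. Access becomes a problem inside the nucleus, where CPSF6 coats capsids. In SupT1 cells, staining those efficiently takes PF74 before fixation and methanol afterward.

Your complexes are all cytosolic and need no such unmasking, so use the images you have. Adding PF74 would only risk disturbing the capsids.

Segment the particles in three dimensions using integrase, which keeps CA-negative ones in the analysis, and apply your membrane and lamin exclusions. Subtract background, then divide each spot's mean CA intensity by the average for glass-bound virions on the same coverslip. Compare the distributions at two and four hours, treating independent experiments as your replicates.

Values around 0.5 are unsurprising after fusion, because only about half of a virion's CA belongs to its capsid. You can read a further decline as less CA per spot, although deciding whether individual capsids are intact would take higher-resolution imaging.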